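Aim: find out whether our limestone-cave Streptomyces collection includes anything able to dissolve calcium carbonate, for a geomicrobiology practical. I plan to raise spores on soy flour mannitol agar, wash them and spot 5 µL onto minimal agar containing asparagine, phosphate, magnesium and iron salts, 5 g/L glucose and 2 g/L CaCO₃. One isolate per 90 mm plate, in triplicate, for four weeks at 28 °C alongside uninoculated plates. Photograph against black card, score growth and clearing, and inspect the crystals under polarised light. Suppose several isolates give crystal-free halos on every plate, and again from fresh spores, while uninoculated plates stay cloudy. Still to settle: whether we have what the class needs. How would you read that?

A washed spore landing on this agar finds glucose, asparagine and little else. As it grows, it may release organic acids, which diffuse outwards and consume the nearby carbonate. Later, as glucose runs down, ammonia from asparagine could raise the pH and bring calcium back out of solution. That might hide a weak dissolver by week four, but it would not create a crystal-free halo, and you only need some positives.

I next ask what else could clear the agar. Acid carried over from the soy flour mannitol plates is unlikely to matter after washing and spotting just 5 µL. Dissolution by the medium itself should also appear on uninoculated plates, which stay cloudy. Chalk can settle unevenly during pouring, but thin patches would not repeatedly centre on colonies, including those from fresh spores. With one isolate per plate, no neighbour can be responsible.

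Could the crystals have merely changed form? Some calcium phosphate may form in this medium, and oxalate could turn carbonate into calcium oxalate. However, either would leave a deposit, and oxalate crystals would show under polarised light. Carbonate grains cannot migrate through set agar, so a zone without crystals is good evidence that they dissolved.

Finally, these colonies are much better fed than they would be on a cave wall, and their acid production may depend on the glucose. That would matter for a claim that they erode limestone in the cave, but your question is whether they are able to dissolve carbonate, and the students will be using the same conditions.

I would read this as showing that several isolates dissolve calcium carbonate on this medium. I'm confident the risk of a misleading positive is low, so you have what the class needs and can go ahead as planned.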